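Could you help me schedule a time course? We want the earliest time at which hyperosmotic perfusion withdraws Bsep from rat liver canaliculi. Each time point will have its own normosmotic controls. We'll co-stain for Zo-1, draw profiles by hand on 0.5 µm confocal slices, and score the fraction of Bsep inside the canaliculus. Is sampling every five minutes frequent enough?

Deterioration during perfusion is already covered by your time-matched controls.

However, your score includes a region whose contents depend on where the slice falls. When a window can hold either labelled structure or empty space, geometry adds scatter, and small changes disappear first.

Here the center may cross microvilli or lumen, which is probably why hand-drawn inside fractions can miss even established retrieval. You could date the onset too late, however often you sampled.

Before fixing the interval, switch to a junction ratio that omits the center. Keep profiles whose two Zo-1 peaks match within 15%. Sum Bsep in 0.5 µm windows on both peaks, and divide by the sum from the next 0.5 µm outward and a deeper 1 µm cytoplasmic window on each side. Confirm that known retrieval lowers this ratio, run a coarse series, and then place your five-minute samples where it begins to fall.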